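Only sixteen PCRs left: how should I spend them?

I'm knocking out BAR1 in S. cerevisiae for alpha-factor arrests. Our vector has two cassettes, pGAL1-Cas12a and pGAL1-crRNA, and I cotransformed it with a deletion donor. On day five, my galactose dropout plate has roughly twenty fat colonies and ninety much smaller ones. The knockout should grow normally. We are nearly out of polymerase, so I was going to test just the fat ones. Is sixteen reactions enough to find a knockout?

It may well be, but spend most of them on the smaller colonies. Your vector contains pGAL1 twice, and recombination between the copies tends to give big colonies with poor editing. Those cells have probably kept the marker and lost the ability to cut. Real knockouts have had to express Cas12a and mend a chromosome, which slows them even though losing BAR1 does not.

I would run eleven small, isolated colonies, four large ones and the parent. The large ones give you a rough check of the pattern, which has only been established for a few related vectors. Label the size classes before you restreak, use primers outside the donor homology, and sequence clean deletion products.

When more enzyme arrives, you can budget from the positive fraction p among the small picks. Round up ln(0.05)/ln(1 − p) for a 95% chance of a hit, which means nine colonies at p = 0.3.

Before doing arrests, lose the plasmid and confirm that growth matches the parent, since petites also start out small.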